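Pumped through hollow filter fibres, a bacterial virus missing two shell proteins can lose its infectivity. Yet one of those proteins, Hoc, seems nearly dispensable in tests of heat or acidity. It possibly braces the shell against flow, a load those tests never apply.

Protein chemists meet something similar. A mutant protein can withstand heating as well as the normal version in dilute buffer, then prove frailer in a thick polymer solution, probably because crowding encourages clumping and alters folding. In both cases, the reassuring test lacks the circumstance that makes the difference count.

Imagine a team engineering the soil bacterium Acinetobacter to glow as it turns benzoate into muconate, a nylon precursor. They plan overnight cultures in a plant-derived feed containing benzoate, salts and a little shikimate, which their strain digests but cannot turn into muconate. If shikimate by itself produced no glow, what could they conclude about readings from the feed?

Here too an ingredient is judged away from its working surroundings, and anything that merely adjusts a response will look inert when none is under way. Benzoate is the missing circumstance, like the flow or the crowding, though no common mechanism is implied. If shikimate boosts the glow, the team could overestimate their yield.

That is only a suspicion in Acinetobacter. But in Corynebacterium glutamicum blocked in muconate breakdown, as little as 0.1 mM quinate strengthens the benzoate-driven signal, despite being unable to become muconate or light its sensor alone. The boost vanishes without QsuB, an enzyme directing quinate carbon into a neighbouring pathway branch. The team should therefore compare no addition, benzoate, shikimate and both, ask whether benzoate adds more glow when shikimate is present, and measure muconate by chromatography.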